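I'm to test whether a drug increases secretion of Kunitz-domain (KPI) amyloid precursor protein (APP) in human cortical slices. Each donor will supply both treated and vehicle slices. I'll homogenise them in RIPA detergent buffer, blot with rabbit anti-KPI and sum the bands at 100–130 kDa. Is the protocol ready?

Donor variation would worry most people, but pairing handles that. My concern is that migration alone is vouching for identity. Similar-sized molecules merge into one reading, which then flatters the expected one. An oligonucleotide drug's albumin-sized peak in plasma can survive albumin's removal, possibly because other proteins of that size bind it.

My sum would include uncleaved APP, overstating the secreted form, and cleavage could increase without raising the total.

So it isn't ready. Cortex can also give an anti-KPI band near 100 kDa, perhaps immature APP or APLP2, unrecognised by antibodies to cleaved sAPPα or sAPPβ. I'll co-probe with mouse anti-sAPPα and box just the KPI band overlapping its upper band. That still measures pooled APP-KPI. To assess secretion, I'll collect the medium too, and measure the upper band with each cleavage-specific antibody.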